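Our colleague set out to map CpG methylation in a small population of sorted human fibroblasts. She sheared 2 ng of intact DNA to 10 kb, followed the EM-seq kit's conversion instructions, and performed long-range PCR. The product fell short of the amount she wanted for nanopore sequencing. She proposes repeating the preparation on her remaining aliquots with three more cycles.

More cycles would increase the mass without adding any original molecules. The step to revisit is denaturation. The kit's 20% formamide at 85 °C probably costs her long templates, since one break is enough to separate a strand's two adapters.

On the repeat, she should collect the entire sample in 6.6 µL after the TET2/BGT cleanup. Adding 13.4 µL formamide brings it to roughly two-thirds, which allows strand separation at 80 °C. After 10 minutes she should chill it promptly and assemble the 100 µL APOBEC reaction in the same tube. Fear of inhibition is no reason to cut the formamide or insert a purification. Once deamination is finished, she can purify, amplify with KOD One, and remove short products.

She should expect more library and probably fewer duplicates, although the size of the gain is uncertain. Running one aliquot each way with the same cycle count would let her compare yield, then CpG coverage after downsampling to equal depth. Non-CpG cytosines will reveal whether conversion was complete.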